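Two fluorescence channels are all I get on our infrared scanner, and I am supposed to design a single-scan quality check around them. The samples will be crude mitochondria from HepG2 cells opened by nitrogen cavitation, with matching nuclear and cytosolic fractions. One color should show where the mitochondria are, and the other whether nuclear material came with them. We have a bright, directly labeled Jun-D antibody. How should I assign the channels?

The nuclear channel is the choice that matters, because its target must be absent from mitochondria. That rules out Jun-D, however bright the antibody. In HepG2 cells both Jun-D and c-Jun reside in mitochondria as well as nuclei, so overlapping colors could make me discard a good preparation. Changing how I open cells or detect bands does nothing to that resident pool.

Histone H3 suits the job, since chromatin is full of it and mitochondrial DNA is not wrapped in histones. VDAC1 will locate the mitochondria. I need primaries from different host species to keep the colors apart.

I will load the three fractions at equal protein, no more than 21 µg each, and transfer to low-fluorescence PVDF. My starting dilutions will be 1:5,000 for H3 and 1:1,000 for VDAC1. Clear mitochondrial H3 will send me first to a respin and another scan.

So H3 gets the 800 nm channel and VDAC1 gets the 700 nm channel. I will pass VDAC1-positive, H3-negative mitochondria whenever the matching nuclear H3 band is strong.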